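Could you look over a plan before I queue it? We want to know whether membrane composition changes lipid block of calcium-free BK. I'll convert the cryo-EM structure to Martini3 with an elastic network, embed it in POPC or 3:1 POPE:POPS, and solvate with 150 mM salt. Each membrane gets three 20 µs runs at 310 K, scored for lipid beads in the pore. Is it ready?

Your network holds the protein near one structure, while your measurement depends on a cavity that normally changes shape. A restrained model can remain in its starting state, and any comparison then describes only that state.

Atomistically, calcium-free BK usually narrows, loses its pore water and admits lipid tails. In Martini3 it can stay wet, possibly because the network prevents that rearrangement. You would then see too little lipid, with less in POPE:POPS than in POPC, and might report that composition controls block. Yet on the limited evidence available, excluding water raises occupancy sharply and all but erases the difference.

Hydration can decide both how much lipid enters and whether the membrane matters, so build each membrane wet and dry. For the dry version, delete the cavity water and keep it out with a repulsive sphere of radius 1.1 nm acting only on water. Restrain the backbone at about 1 kJ/mol/nm² in both versions to keep the pore aligned with the sphere. Count water, headgroups and tails, and report the membrane difference separately for each condition.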